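Equal bacterial counts in immunodeficient mice can tempt a reader to decide that a Borrelia mutant's only weakness is against adaptive immunity. At a lower dose, however, the mutant can do much worse than its parent in those same hosts. The usual dose probably lets both approach a maximum burden. In general, two performers can tie simply because the test cannot score any higher.

Exercise.

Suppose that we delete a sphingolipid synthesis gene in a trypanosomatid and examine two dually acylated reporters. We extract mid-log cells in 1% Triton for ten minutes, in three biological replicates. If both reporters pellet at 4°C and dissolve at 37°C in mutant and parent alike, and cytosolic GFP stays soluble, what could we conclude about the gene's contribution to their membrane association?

Solution. Each agreement between the strains would lie at an end of the scale, where different strengths give the same reading. Cold extraction is the counterpart of the generous dose, allowing weak association to score as well as strong. Warm extraction adds a floor, since it releases both. We could conclude that the reporters remain detergent-resistant in the mutant, but calling the gene dispensable might overlook a large contribution.

To compare strength, we need an intermediate temperature that normal association withstands and weakened association does not. Pilot the parent at 20°C and nearby temperatures, choosing the point where the reporters begin to dissolve. Keep temperature and timing fixed for both strains, and compare pellet/soluble ratios by Welch's t-test on at least three biological replicates. Greater solubility in the mutant at that temperature alone would show that association is weakened but not abolished.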